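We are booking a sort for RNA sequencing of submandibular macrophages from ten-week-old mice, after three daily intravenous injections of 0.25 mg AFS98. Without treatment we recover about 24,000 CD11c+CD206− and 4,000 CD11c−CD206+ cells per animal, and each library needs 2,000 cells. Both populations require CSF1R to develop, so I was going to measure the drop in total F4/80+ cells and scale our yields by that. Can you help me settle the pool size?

Scaling everything by total depletion is the usual shortcut, but that total mostly reports your CD11c+ cells. A shared developmental requirement does not make established cells equally sensitive to three days of antibody. Expect heavy CD11c+ loss. CD206+ cells may be relatively spared on your schedule, but labs disagree for untested reasons, so check it yourself.

Budget initially for keeping a tenth of each, which is only an assumption. That leaves 2,400 and 400 cells per mouse. For each subset, calculate required cells × safety factor ÷ treated yield, round up, and use the larger answer. With a factor of 1.5, the CD206+ cells demand eight mice per pool.

Before ordering, give a few age-matched mice your exact regimen and a few isotype. Count each subset per gland, since percentages rise when neighbours disappear. Stain sections for IBA1 and CD163 to separate real loss from poor extraction.

Then recalculate using each treated-to-isotype ratio. If CD206+ retention were 0.8 and CD11c+ retention 0.1, two mice would suffice, with CD11c+ cells now limiting.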